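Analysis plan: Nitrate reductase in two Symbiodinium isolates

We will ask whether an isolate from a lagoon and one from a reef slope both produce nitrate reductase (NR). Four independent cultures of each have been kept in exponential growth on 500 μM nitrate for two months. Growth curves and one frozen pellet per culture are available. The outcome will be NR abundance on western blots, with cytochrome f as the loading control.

Symbiodiniaceae growing steadily on ample nitrate often contain too little NR to detect, whereas starved cells accumulate it strongly when nitrate returns. A blank from our frozen pellets will therefore not be scored as an inability to make NR or use nitrate.

The primary outcome will be the rise after resupply. Each culture will spend four days without nitrogen, provide a baseline sample, and be split into 500 μM nitrate, 500 μM ammonium and nitrogen-free arms. We will harvest after three and six hours at about 150 μmol photons per square metre per second and extract immediately. These timings rest on few strains, so we will pilot them in both isolates.

For each lane, we will divide the background-corrected signal near 110 kDa by that of cytochrome f near 32 kDa, then subtract the culture's baseline ratio and compare arms. Every gel will carry purified plant NR and an induced extract. Peptide competition will check band identity. Conclusions will concern protein only, because assimilation requires activity or isotope data.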